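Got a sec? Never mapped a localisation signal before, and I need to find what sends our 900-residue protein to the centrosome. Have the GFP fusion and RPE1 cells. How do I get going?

Start with a few big GFP fragments and see which still reaches the centrosome.

1. Use AlphaFold to design two halves and three overlapping thirds. Keep domains and coiled coils intact, since coiled coils often do the targeting.
2. Keep GFP at the same end, with full length and GFP alone as controls.
3. Transfect (electroporate if efficiency is poor), fix at 24 hours in cold methanol, and stain for gamma-tubulin.
4. Score about 50 dim cells per construct, because overexpression aggregates can mimic centrosomes.
5. Trim the smallest positive, then delete that region from full length to test necessity.

If no fragment localises, check expression by blot and try internal deletions. Subdivide any that abolish targeting, since large cuts can disable a neighbouring signal. If a same-length unrelated replacement restores targeting, that stretch probably just supplies spacing. Retest your winner after depleting the endogenous protein, as it could be hitching a ride by dimerising.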